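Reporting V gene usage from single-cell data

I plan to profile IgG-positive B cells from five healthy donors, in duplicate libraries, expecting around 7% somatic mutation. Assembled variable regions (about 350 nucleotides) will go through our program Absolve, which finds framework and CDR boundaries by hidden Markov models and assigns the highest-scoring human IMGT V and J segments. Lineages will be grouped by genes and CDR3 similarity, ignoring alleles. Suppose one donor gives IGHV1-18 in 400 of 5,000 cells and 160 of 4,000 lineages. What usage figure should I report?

I have two fractions here: 400 of 5,000 cells is 8%, and 160 of 4,000 lineages is 4%. The first responds to both gene choice and clonal expansion, while the second counts each sampled rearrangement once. Both depend on the software finding the closest germline sequence, so I should consider whether mutation could change that match.

At 7% mutation, a V segment of roughly 300 nucleotides carries about 20 changes. That can blur alleles or nearly identical genes, but alleles are being ignored, and IGHV1-18 differs from its nearest relatives at roughly 20 or more positions. To switch the call, mutations would have to hit many of those particular positions and produce the other gene's bases. With the whole variable region assembled, that should be rare. Even ten wrongly assigned lineages would move the figure by only 0.25 percentage points, and erroneous splitting of lineages by V call should be similarly uncommon.

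Could something other than expansion explain the gap? Stray RNA from a plasmablast could add some false cells, but these would share a CDR3 and largely collapse into one lineage. If IGHV1-18 clones were no larger than the others, I would expect both percentages to be about 4%. Instead they average 2.5 cells per lineage against about 1.2 for the rest. One or a few expanded clones would readily explain that in a healthy donor's IgG compartment, and the lineage sizes will show whether they do.

I would report IGHV1-18 usage as 4.0% of IgG lineages (160 of 4,000) for this donor, with lineages shared between the duplicate libraries counted once. I would give 8.0% of cells alongside it, labelled as the figure that includes clonal expansion.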